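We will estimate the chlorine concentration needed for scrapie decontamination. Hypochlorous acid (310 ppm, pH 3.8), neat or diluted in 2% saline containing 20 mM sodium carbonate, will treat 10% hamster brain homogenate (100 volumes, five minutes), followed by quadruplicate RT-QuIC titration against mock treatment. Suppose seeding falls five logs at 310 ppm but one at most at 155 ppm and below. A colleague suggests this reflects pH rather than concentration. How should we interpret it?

Let's work out what the first dilution does. At 310 ppm we have roughly 4–6 mM hypochlorous acid, depending on how ppm is defined. Mixing it equally with diluent leaves 2–3 mM facing 10 mM carbonate. That is ample base to deprotonate it, and unless the product is strongly buffered, we land at roughly pH 10. With a pKa near 7.5, we go from almost entirely HOCl to over 99% hypochlorite. So while total chlorine halves, HOCl falls several hundredfold. Hypochlorite reacts much more slowly with many protein groups, and alkaline bleach is used against prions at around 20,000 ppm. This shift is easily large enough to explain losing four logs of effect.

Could we instead be seeing a real threshold from the homogenate consuming chlorine? After mixing, we have about 1 mg of tissue per ml, or roughly 0.1 mg of protein. That could consume an appreciable share and steepen the curve, so we can't exclude a contribution. But this series can't separate that from the far larger change in HOCl, and mock treatment doesn't resolve it either.

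Our colleague is probably right. We can say the neat acidic product removes five logs of seeding activity in five minutes, but we can't conclude that the required concentration lies between 155 and 310 ppm. At pH 3.8, 155 ppm or less may work well. We should repeat using carbonate-free diluent matched to the product's pH and salinity, measure pH and free chlorine after adding homogenate, and include 310 ppm adjusted to pH 10 as the direct test.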